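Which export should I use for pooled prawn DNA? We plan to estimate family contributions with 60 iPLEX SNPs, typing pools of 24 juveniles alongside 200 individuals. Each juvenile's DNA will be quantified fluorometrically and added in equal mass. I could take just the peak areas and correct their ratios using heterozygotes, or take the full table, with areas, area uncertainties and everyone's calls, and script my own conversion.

Best answer: Unequal DNA input is the usual fear with pools, but your measured, equal additions take care of that. I'd think harder about using a ratio over its whole range when you have checked only its middle. If a detector reports a little signal for something that isn't there, pure samples look like mixtures, especially when the real signal is weak. Balanced mixtures hardly change, so they give no warning.

Your pure samples are the homozygotes. On iPLEX, their missing allele often gets a small area, probably from baseline noise, and they drift toward the heterozygotes. Pools suffer too, so your first option could credit a family with offspring on the strength of an allele that no juvenile carries.

Take the full table, and subtract each peak's area uncertainty from its area, in individuals and pools alike. Call the results x for allele A and y for B. Drop assays with x + y below about 3, zero any remaining negatives, and calculate p = atan2(y, x)/(π/2) in radians. This can tighten homozygote clusters markedly while barely moving heterozygotes, though the evidence is limited, so plot yours both ways.

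Then convert each pool's p by linear interpolation, with that SNP's AA, AB and BB means standing for 0, 0.5 and 1, and clamp anything beyond them. You need all three, because BB can average near 0.75, which no heterozygote correction will repair.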